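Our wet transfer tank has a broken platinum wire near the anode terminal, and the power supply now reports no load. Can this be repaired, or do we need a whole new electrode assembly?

Yes, it's usually repairable. Disconnect the tank, rinse and dry it, and use a multimeter to confirm that the leads and remaining wire have continuity.

If there's slack, undo the terminal, clean off any corrosion and clamp the sound end under the nut. Otherwise, splice in platinum wire of similar gauge, usually about 0.25 mm, by twisting tightly or spot welding. Keep copper and solder out of the buffer because they corrode quickly at the anode. Seal the terminal with neutral-cure silicone, let it cure fully, then test with buffer and the lid on, checking for normal current.

Replace the assembly if the wire is brittle in several places or the terminal housing is cracked or scorched. Keep the old platinum for future repairs.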